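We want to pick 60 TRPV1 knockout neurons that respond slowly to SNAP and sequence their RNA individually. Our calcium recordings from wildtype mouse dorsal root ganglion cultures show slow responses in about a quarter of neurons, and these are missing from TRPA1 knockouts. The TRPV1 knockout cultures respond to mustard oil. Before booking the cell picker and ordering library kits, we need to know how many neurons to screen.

The budget follows from how a cell comes to be scored as a responder.

1. Screening N cells at response rate p yields about Np hits, so k hits require N = k/p. Borrowing the wildtype rate gives 60/0.25 = 240 cells.

2. That rate contains background, b, and true TRPA1 responses, a. In the knockout, write p = b + sa, where s is the fraction of true responses retained. The estimate of 240 assumes s = 1.

3. This assumption matters most. With SNAP, TRPV1 deletion can push s close to zero, perhaps because TRPV1 helps maintain TRPA1. Strong mustard oil can still activate these neurons, so it cannot supply s. Allow for p near one in a hundred, which raises N to 6,000.

4. Background is also around one in a hundred. The genuine fraction of hits, (p − b)/p, may therefore approach zero. Screening more cells could simply fill your kits with background.

5. Measure p and b before ordering. Pilot five minutes of 3 mM SNAP in wildtype, single knockouts and double knockouts, recording amplitudes and counting onsets later than about one minute. Evidence for the collapse is sparse and labs disagree. Agonist weakness cannot predict it, since lidocaine and hemin retain many responders.

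6. Locate the loss by giving wildtype cells 1 µM BCTC or 100 µM AP-18 three minutes beforehand. Slow responses that largely survive TRPV1 blockade by BCTC but yield to AP-18 point to impaired TRPA1 in the knockout.

7. Try raising s with ten minutes of 100 µM forskolin and 50 µM m-3M3FBS, keeping untreated controls. Treated double knockouts should remain at background while responding to ATP.

8. Recalculate from your own rate. If treatment gives one in ten, 600 cells yield about 60 hits, roughly a tenth of them background. The sequences would then describe sensitized neurons, so treat comparison cells identically.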